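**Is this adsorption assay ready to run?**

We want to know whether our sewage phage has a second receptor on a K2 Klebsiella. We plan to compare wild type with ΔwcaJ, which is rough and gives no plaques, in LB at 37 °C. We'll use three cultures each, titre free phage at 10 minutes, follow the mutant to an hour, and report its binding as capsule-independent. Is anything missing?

**Best answer**

You are treating one disabled strain as zero without measuring what it has left. Things that have been switched off often keep working a little, and a readout that accumulates can make that little look large. In mouse lineage tracing, a drug-controlled switch can permanently mark mammary cells during pregnancy with no drug given, probably through leak, so they get assigned the wrong ancestry.

Adsorption accumulates too. Roughness shows only that bulk capsule is gone, and any remnant has an hour to collect phage, which you would credit to a second receptor.

Even a rough, plaque-resistant ΔwcaJ can keep large polysaccharide and adsorb most phage within an hour, probably through that polymer, while similar-looking mutants bind almost none. Labs differ on this, so check your strain. Add at least one different capsule mutant, and measure both at 10 and 60 minutes against time-matched cell-free tubes. Extract polysaccharide from about 10⁹ CFU of each strain, run 12% SDS-PAGE and stain with alcian blue. If binding climbs only where material above 250 kDa remains, don't call it capsule-independent.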